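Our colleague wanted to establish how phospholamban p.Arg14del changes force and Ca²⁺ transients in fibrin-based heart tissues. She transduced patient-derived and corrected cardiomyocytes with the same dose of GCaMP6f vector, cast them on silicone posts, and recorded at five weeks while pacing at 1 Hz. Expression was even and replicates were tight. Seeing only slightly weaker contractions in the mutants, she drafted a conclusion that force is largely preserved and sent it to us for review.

The conclusion needs sensor-free tissues. GCaMP6f buffers Ca²⁺ throughout culture and can relieve stress in this mutant while slightly weakening controls. Equal dosing cannot cancel opposite effects, and more than half the deficit could be hidden. For now, she should describe her result as conditional on sensor expression and possibly a large underestimate. We recommend these steps.

1. Divide each line's differentiation into untransduced, empty-vector and sensor arms, initially with eight tissues each. Use equal viral doses and repeat with independent batches.
2. Record post deflection at the same age, pacing rate and external Ca²⁺. Within each arm, calculate R = mean mutant force / mean control force. The main result is 1 − R in untransduced tissues.
3. Look for transduction effects by comparing empty-vector with untransduced tissues. Then calculate I = R(sensor) / R(empty vector), where values above one indicate masking. Derive its confidence interval from the genotype-by-vector interaction on log force, accounting for batch. Keep arms separate unless the interval rules out meaningful distortion.
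4. Plot absolute forces to see whether mutants improved, controls declined, or both.
5. Treat the sensor arm's transients as coming from potentially rescued tissue. Cross-check sensor-free cells with brief Fura-2 loading, which also buffers Ca²⁺ but avoids chronic exposure. Include time to 80% decay, since amplitude and decay constant can miss a prolonged tail.
6. If mutants improve, try an unrelated buffer such as parvalbumin and confirm its location, because nuclear accumulation might limit its effect. Measure phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts. These can improve without force recovering or oxidative damage falling.

The evidence comes from one patient background, and the proposed local Ca²⁺ mechanism is inferred. Her line could show no bias or the reverse, so she should not apply a borrowed correction. Once she excludes a meaningful interaction in her own system, the extra arms can go.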